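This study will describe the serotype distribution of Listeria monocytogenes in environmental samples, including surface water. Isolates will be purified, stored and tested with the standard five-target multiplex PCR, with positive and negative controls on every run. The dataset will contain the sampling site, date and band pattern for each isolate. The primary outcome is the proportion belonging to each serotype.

Band profile, final serotype and supporting method will be stored as separate variables. No isolate will be counted as 1/2b solely because it shows prs plus LMOf2365_2059. Waterborne isolates with that profile can also be 4b of ST782, lacking LMOf2365_1900, or 1/2a following loss of lmo0737 and gain of LMOf2365_2059. Repeat or in silico PCR will not qualify as confirmation, since either would reproduce the misleading profile.

All such isolates will be sequenced, as will those showing prs, lmo0737 and LMOf2365_2059 together. Serotype will be inferred by core-genome multilocus sequence typing against references of known serotype, with both lineage and clone recorded. Unresolved isolates will undergo full O and H serology. These assignments will override PCR calls. For discordant isolates, we will inspect the marker and flanking genes to distinguish true loss from assembly gaps.

Unverified isolates will form their own category. Because the natural frequency of these exceptions is unknown, we will report the number reassigned divided by the number of 1/2b-profile isolates independently checked.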